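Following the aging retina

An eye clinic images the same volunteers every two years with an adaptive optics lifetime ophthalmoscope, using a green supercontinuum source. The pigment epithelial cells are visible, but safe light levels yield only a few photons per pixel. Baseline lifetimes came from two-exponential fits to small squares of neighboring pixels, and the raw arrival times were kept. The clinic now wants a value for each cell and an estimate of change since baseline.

Process every visit with the same method, which here means reanalyzing the baseline. Cell values are best obtained by pooling each cell's photons before fitting, but in dim retinal recordings this tends to give longer mean lifetimes than pixel kernels do. Aging also lengthens lifetimes, so a switch at follow-up could pass for biology. Sparse histograms may contain too few late photons to reveal the slow tail, although that explanation is untested.

1. Segment the clearest channel, smoothing only the image used for outlining.
2. Align dimmer channels by vessels and fluorescence patterns, and reuse the mask.
3. Sum the raw histograms in each complete cell, omitting a one-pixel border.
4. Fit two exponentials by maximum likelihood, requiring at least 300 photons. Calculate τm = a₁τ₁ + a₂τ₂, with a₁ + a₂ = 1.
5. Run kernel fits on the same recordings and report the paired differences. Good correlation and reduced χ² near 1 do not make the methods interchangeable.
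6. Follow individual cells by their phasor coordinates, g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), where h(t) is the histogram and ω is 2π times the laser repetition rate. These repeat very well, whereas τm varies by several percent. Separate fit components repeat so poorly that they should be read only as image averages.

To investigate an offset, randomly thin the cell histograms to kernel-level counts and refit. If photon scarcity is responsible, τm should fall. Try a Bayesian estimator too, because the offset can depend on the fitting method.

Check repeatability with forward versus backward scans and closely spaced visits. Cell values should survive a one-pixel mask shift and lose agreement after a 90° rotation. Base sample sizes on variation between volunteers.

Retinal evidence is limited and findings differ among laboratories, so establish the offset on your own instrument.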